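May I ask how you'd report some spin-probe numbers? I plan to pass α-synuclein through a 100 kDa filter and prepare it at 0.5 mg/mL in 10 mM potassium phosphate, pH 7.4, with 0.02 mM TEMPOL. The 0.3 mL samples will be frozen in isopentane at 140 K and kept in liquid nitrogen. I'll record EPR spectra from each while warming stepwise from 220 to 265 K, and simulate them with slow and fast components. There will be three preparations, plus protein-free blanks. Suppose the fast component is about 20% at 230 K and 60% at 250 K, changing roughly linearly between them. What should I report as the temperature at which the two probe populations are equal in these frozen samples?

With two components, the populations are equal when the fast fraction reaches 50%. It climbs 40 percentage points over 20 K, or 2 points per kelvin, so the remaining 30 points take 15 K beyond 230 K.

Could the earlier warming steps have altered the sample enough to move that crossing? They would have to leave a lasting change in the probe's surroundings. Ice can anneal, but you only warm, so every spectrum is taken at the highest temperature the sample has seen since freezing, and the crossing lies nearly 30 K below the melting point of ice. There is no repeated thawing and refreezing, and aggregation should be very slow in that cold, viscous material. The preparations and blanks also share one schedule, so I see no reason to adjust the number.

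Interpolate each preparation separately, and give the mean and standard deviation along with the warming schedule. On these figures, report that the slow and fast populations are equal at about 245 K (−28 °C).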